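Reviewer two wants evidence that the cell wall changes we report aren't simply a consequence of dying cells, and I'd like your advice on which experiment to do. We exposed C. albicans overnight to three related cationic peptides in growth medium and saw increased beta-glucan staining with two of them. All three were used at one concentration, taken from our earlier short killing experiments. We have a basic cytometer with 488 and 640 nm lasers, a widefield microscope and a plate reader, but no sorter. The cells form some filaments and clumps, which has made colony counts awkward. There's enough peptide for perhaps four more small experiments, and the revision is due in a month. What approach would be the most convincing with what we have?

I'd co-stain for beta-glucan and viability across a dose series, and show that exposure increases in live cells at doses that still permit growth.

- First, titrate all three peptides in your overnight conditions. Related peptides can differ widely in salt tolerance, so your shared dose may have been lethal for the two positives and too low for the negative one. If the killing assays were in low-salt buffer, span about an eighth to 32 times each killing concentration, since a salt-tolerant peptide may stop a dilute culture growing with no increase in dose. Choose doses giving roughly 20 and 50% inhibition for each.
- Use the remaining three experiments as biological replicates. Stain with a fixable far-red viability dye, wash, fix, then label glucan with your existing probe and a green fluorophore. Unlike propidium iodide, the dye survives fixation.
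- Include untreated, heat-killed, single-stain and secondary-only controls, plus sub-MIC caspofungin as a positive control. Mix heat-killed cells with live ones to set the gate.
- Filter, gate on single, dye-negative cells and report median glucan fluorescence alongside the percentage dead. Use microscopy to score filaments and clumps, comparing like morphologies, since one dead cell can brighten a whole clump.

Dye exclusion alone doesn't prove that a cell isn't dying. To close that gap, stain an unfixed aliquot for glucan, place it on a nutrient agar pad and image the same cells for three to four hours. Bright cells that bud or extend hyphae are your strongest evidence, with no sorter or colony counts needed.

If only dead cells stain more brightly, revise the claim.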